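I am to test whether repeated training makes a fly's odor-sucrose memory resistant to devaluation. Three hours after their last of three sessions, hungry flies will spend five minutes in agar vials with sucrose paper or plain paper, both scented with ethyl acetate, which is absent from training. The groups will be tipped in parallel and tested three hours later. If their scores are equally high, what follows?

Unequal handling is the obvious concern, but both groups get the same transfers at the same time. I am more interested in the fact that a supposedly lone reward arrives with a second stimulus. An accompanying cue can change what an experience does to memory. Giving controls that cue accounts for its own effect, but cannot reveal whether it disables the treatment.

My extra cue is the ethyl acetate, and pairing sugar with a novel odor protects the original memory, even in vials. High scores could thus have nothing to do with repeated training, and I would be crediting practice with protection supplied by the scent.

Could I switch to clean air in the maze? No, because sucrose there also leaves memory intact. The reason is unknown, and returning to the training site doesn't explain it, as vial-trained flies still lose performance in vials.

So I'll keep the vials, matched to the housing with 3 ml of 1% agar, and drop the scent from both papers. The five minutes will offer dried sucrose and no added odor. I'll also include once-trained flies, whose score must fall below that of their plain-paper controls before I call the others resistant.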